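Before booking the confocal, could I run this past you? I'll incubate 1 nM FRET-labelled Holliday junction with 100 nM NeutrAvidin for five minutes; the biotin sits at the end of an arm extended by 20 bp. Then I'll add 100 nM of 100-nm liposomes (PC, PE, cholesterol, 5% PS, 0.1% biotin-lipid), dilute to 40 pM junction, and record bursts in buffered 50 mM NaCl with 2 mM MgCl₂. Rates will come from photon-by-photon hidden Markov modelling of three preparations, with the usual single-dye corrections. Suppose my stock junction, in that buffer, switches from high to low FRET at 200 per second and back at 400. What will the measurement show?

The stock rates correspond to mean dwell times of 5 ms at high FRET and 2.5 ms at low FRET, with a relaxation time of about 1.7 ms. A 100-nm liposome diffuses at roughly 4 to 5 µm²/s, giving bursts of several milliseconds or longer. Many bursts will therefore contain transitions, which suits photon-by-photon modelling.

Tethering could alter the rates if the junction were crowded against the membrane or adsorbed to it. A twofold change requires a barrier shift of only about 0.7 kT, so this deserves consideration. However, the extension adds about 7 nm, and NeutrAvidin adds several more, compared with an electrostatic screening length of about 1.3 nm. The PS makes the surface mildly repulsive to DNA, and 2 mM magnesium in 50 mM NaCl is unlikely to produce strong adsorption to such a membrane. Switching involves local restacking of the arms and does not require the liposome to move. Any perturbation should be small.

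Assembly could also mislead if several junctions shared a particle. The hundredfold NeutrAvidin excess strongly favours one junction per protein, and, taking 100 nM as the vesicle concentration, there is only one junction per hundred liposomes. Each vesicle exposes roughly 40 to 50 biotins, ample for capture. Some vesicles may be bridged by NeutrAvidin, but small clusters would mainly lengthen bursts and would rarely contain two junctions. At 40 pM, coincident labelled particles will also be uncommon.

The measurement should show two interconverting FRET states, with rates close to 200 per second from high to low and 400 per second back. Occupancy should be about two-thirds high FRET and one-third low. Short bursts will tend to report one state, while longer ones will show switching and intermediate average efficiencies, and the model should recover essentially the stock kinetics.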